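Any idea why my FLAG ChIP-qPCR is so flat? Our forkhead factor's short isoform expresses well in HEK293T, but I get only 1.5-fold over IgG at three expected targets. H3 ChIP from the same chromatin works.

First check that your short isoform retains the complete forkhead domain and its nuclear localization signal. Some short isoforms lack part of these and express perfectly well without binding DNA. If your targets were mapped with the long isoform, the flat result could be real.

If the domain is intact, I'd consider the following, in order. H3 is so abundant and tightly bound that it can work despite any of them.

1. Crosslinking may be missing a transient interaction. Try 2 mM DSG in PBS for 30 to 45 minutes, then fresh 1% formaldehyde for 10 minutes. Sonicate only enough to reach 200 to 500 bp.
2. The FLAG IP may be failing on fixed chromatin. Blot input, unbound and eluted fractions after reversing the crosslinks. For poor recovery, dilute SDS to 0.1% or less, omit DTT, and use about 5 µg of M2 per 25 µg of chromatin with protein G beads. Formaldehyde can modify FLAG's lysines, so 3xFLAG or another tag is the fallback.
3. The sites may not be occupied in HEK293T, which could lack the necessary partners or open chromatin. Check public accessibility data, and center 80 to 150 bp amplicons on motifs in open regions.
4. Background may be burying the signal. Calculate percent input and include two negative loci, since ratios to IgG are noisy. If everything is high, transfect less plasmid and add 500 mM NaCl and LiCl washes.

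The most informative next experiment is the short isoform, the identically tagged long isoform and empty vector side by side, with FLAG staining to check localization and transfection efficiency. If only the long form enriches, and both are nuclear and pulled down, you probably have a real isoform difference, which an EMSA can test. Use untagged proteins for that, or repeat the ChIP with FLAG at the other end of both, since a tag might hinder a DNA contact that only the long form can do without. If both are pulled down but neither enriches even with DSG, move to a cell line where those targets are known to be bound, or try native CUT&RUN.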